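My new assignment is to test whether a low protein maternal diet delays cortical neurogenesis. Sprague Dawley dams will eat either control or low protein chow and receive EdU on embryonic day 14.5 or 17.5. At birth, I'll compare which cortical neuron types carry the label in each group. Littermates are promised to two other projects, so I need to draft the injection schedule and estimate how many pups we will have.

The default would be a BrdU-style 50 mg/kg and a forecast from colony averages, but litters come out smaller once EdU exceeds 25 mg/kg. Toxicity is the probable explanation. I would overpromise pups, and I'd be studying diet in pregnancies that my label had also disturbed.

One injection of 25 mg/kg leaves litter size largely intact in this strain on both of my days, and it still distinguishes neurons by birthday. Both diet groups will get that dose, calculated from each dam's weight at injection.

I'll start with three control-fed dams, since they are the ones comparable to our untreated records. I'll tally live births and stain one newborn from each, expecting the later injection to label more superficial cortex. Poor staining could make me miss a cohort and misread its timing, so faint nuclei in regions born that day will send me to troubleshoot the click reaction before adding EdU.

The diet might affect yield by itself, so I'll track those births separately. If the first litters and sections are satisfactory, the whole experiment proceeds at 25 mg/kg.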